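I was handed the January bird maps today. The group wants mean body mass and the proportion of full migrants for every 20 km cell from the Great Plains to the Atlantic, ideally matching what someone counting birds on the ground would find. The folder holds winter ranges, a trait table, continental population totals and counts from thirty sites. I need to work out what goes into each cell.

I'll give each of a cell's S species weight 1/S, so mean log mass is Σ(log mass)/S and the migrant proportion is migrant species over S. Population divided by range area looks more realistic, but it assumes uniform density and could let locally scarce birds dominate. Omitting abundance only biases me where it covaries with the trait, and for winter body mass it barely does. I'll check both weightings against count-weighted means at widely spaced sites, using identical species, and change only for a metric that validates better.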